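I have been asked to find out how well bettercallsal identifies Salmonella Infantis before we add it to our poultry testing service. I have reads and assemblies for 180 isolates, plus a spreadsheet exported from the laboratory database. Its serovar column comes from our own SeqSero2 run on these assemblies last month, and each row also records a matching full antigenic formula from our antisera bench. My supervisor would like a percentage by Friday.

Do I need to regenerate that serovar column before scoring against it? That matters when the names were precomputed by an outside database. Such calls can differ from a local run of the same program, letting in a related serovar and making the new tool look wrong. In that case I would retype everything and settle conflicts with antigen-gene trees and genome clustering.

These names, though, already come from our own run on these very assemblies, and serology agrees with each one. Running it again would only repeat last month's work, and there is no disputed label for a tree to settle. I can use the column as it stands.

I will run bettercallsal on the reads and divide the number called Infantis alone by the number tested. Other serovars, multiple calls and missing calls will each be listed for follow-up. Friday's report will give the percentage, a confidence interval and the software and database versions. It will also say that an all-Infantis panel cannot show how often other serovars are mistaken for Infantis.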